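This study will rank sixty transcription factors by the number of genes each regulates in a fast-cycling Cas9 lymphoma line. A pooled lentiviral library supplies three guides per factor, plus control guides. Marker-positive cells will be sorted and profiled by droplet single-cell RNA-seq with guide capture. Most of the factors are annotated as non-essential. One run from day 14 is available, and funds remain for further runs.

Conventionally, cells are grouped by guide at one late endpoint, but this can rank broad regulators as inactive. A captured guide does not prove knockout, and responses present on days 3–5 may be lost by day 7, including those of non-essential factors.

We will therefore rank on a new day-4 run, using day 2 for essential factors, against control cells collected simultaneously. Factors that are silent on day 14 will remain unclassified until tested early. Because support for such fading is inconsistent, we will assess it by comparing each factor's early and late fold changes.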